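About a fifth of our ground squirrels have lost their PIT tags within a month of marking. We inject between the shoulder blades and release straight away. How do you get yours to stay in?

Your tags are most likely working back out through the needle hole before it heals, so I'd lengthen the track and seal it. In order of likelihood, check these causes:

1. The tag sits too near an open puncture. Tent the skin, insert the needle towards the tail, and leave the whole tag at least 1 cm beyond the hole. Pinch the track as you withdraw, apply a drop of tissue adhesive, and hold the animal for about a minute while it sets.
2. The tag follows the needle out, or passes through both sides of the skin fold. Use a fresh needle and a handling cone, push the plunger fully, then part the fur and feel for the tag, since one caught in the coat still scans.
3. The tag has migrated. Scan the armpits, flanks and belly before recording a loss.
4. Infection is expelling it. Use sterile tags and disinfect the skin, letting it dry first.

To tell these apart, recapture your next twenty animals within a week. Early losses from clean wounds suggest placement or sealing, while swelling or pus suggests infection.

Ear tag them too, so that you keep their identities and can measure retention. If losses stay above about 5%, try smaller tags with a finer needle, checking the read range first.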